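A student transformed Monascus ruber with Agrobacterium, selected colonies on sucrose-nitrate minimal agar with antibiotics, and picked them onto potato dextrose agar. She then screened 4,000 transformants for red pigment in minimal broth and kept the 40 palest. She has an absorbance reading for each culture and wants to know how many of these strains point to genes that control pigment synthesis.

**1. Does minimal-medium selection rule out auxotrophs?**

No. Selection plates also hold untransformed hyphae and bacteria, which may feed mutants that cannot grow alone. That explanation is unproven, but any survivor would persist on potato dextrose agar and then make little biomass or pigment in minimal broth.

**2. Could rare survivors matter?**

Yes, because the screen concentrates them. Their share of hits is f × p / h: collection frequency times chance of scoring, divided by hit rate. Here h is 0.01 and p approaches one. If f were 0.002, they would make up a fifth of her hits.

**3. What should she do before counting pigment mutants?**

She should isolate bacteria-free single-spore cultures on rich agar. She should then spot equal numbers of washed spores, well apart, on rich, antibiotic-free selection and screening media, including the parent. Strains growing well only on rich agar after a week are candidate auxotrophs. She should test these with amino acids, vitamins and nucleobases, pooled and then singly. If a supplement restores both biomass and pigment in broth, the hit counts as nutritional.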